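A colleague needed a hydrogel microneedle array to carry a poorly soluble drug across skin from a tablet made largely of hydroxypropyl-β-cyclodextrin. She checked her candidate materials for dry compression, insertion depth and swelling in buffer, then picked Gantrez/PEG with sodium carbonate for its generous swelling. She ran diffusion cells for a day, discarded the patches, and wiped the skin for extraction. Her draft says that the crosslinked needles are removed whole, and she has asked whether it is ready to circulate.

The claim of whole removal is not yet supported. None of her screening tests exposed the gel to the dissolving tablet, and concentrated hydroxypropyl-β-cyclodextrin can make this material leave its tips in skin within a day. Discarding the patches and wiping the sites threw away the best chance to notice.

She should repeat the full wear period with the real tablet, adding a matched tablet in which glucose replaces cyclodextrin. Citric-acid-crosslinked PVA/PVP belongs in the same run, since it is the better starting material for this reservoir. Before cleaning anything, she should inspect each array and site under magnification and match any material in the pores to truncated needles. For each replicate, percentage tip loss is 100 × needles missing tips / needles originally present.

Damage confined to cyclodextrin tablets calls for another hydrogel, whereas damage under glucose too points to curing, swelling or handling. Only pairings that come out intact should be ranked on permeation, which greater swelling need not improve. The evidence for this breakage is thin and qualitative, so her own counts should decide.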